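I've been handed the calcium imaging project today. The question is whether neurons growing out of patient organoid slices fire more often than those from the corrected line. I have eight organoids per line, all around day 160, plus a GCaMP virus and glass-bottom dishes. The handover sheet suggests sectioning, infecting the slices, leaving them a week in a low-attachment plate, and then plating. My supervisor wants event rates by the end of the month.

Event rates require outgrowth, and outgrowth requires slices that stick. That floating week worries me, because a few days may be enough to lose adhesion to glass. I could end up with well-labelled tissue and nothing to record.

So I'll infect the organoids whole, 48 hours ahead, and make cutting and plating a single session about five days before recording. Won't the centres keep dying meanwhile? Probably, but dead cores tend to fall out, and the surviving rings can sprout. I'll pick smaller organoids and accept holes.

The dishes must therefore be ready first, with overnight poly-D-lysine and then an hour of Matrigel at 37°C. I'll cut at 200–250 µm, rest the slices for only 1–3 hours, and plate both lines on the same timing. After two days I'll feed them and check that they hold. After recording I'll stain, so that I don't count astrocytes as neurons.

The safe delay isn't established, and the support is only observational. If we ever need one, I'll first test held slices against fresh ones from the same batch.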